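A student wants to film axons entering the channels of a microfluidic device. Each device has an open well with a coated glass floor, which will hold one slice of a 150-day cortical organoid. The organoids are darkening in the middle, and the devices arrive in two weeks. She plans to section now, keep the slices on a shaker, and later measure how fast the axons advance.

**How do these measurements arise?** A slice grips the glass and then extends axons, so every measurement depends on attachment.

**When should she section?** She should cut on loading day and allow only 1–3 hours of recovery. Slices floated for even a few days can fail to stick. The exact limit is unknown, so any delay needs testing against fresh slices from the same batch.

**What about the darkening centres?** She should accept some necrosis and keep the organoids whole. Dead cores tend to drop out, leaving living rings that attach and sprout.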